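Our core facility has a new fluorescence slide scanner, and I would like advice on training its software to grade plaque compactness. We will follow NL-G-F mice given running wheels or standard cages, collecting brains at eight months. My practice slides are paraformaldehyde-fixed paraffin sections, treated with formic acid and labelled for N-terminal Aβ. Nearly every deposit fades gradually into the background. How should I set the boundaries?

Settle the fixation before training anything. Those fading edges may come from paraformaldehyde followed by formic acid, which makes knock-in plaques look diffuse even though it works for human tissue. Software would simply learn that haze.

Perfuse both groups with PBS and fix for one day in Davidson's fluid, made from 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Keep the formic acid step. From a few mice, also scan a paraformaldehyde-fixed opposite hemisphere at identical settings to see what fixation changes. Train and grade on the Davidson's sections.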